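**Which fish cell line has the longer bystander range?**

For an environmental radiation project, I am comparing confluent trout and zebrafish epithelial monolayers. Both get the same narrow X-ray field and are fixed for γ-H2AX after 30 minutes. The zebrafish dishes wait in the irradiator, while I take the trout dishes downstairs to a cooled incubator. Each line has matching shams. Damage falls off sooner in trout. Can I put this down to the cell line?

**Accepted answer:** You cannot yet, because only the trout cells travelled. Moving a partly irradiated culture can suppress damage millimetres beyond the beam. Neighbouring cells apparently act as repeaters, releasing fresh messengers into the quiet fluid over the sheet, and a trip downstairs probably dilutes that supply. Your shams miss this because they have no radiation-triggered relay to interrupt.

Bring temperature control to the irradiator so that each line can rest at its proper temperature, with its medium undisturbed, from exposure through fixation. Compare the lines under those conditions.

Also send some extra trout dishes downstairs, with their own shams, and fix them at the same 30 minutes. Pick a distance band beforehand, work out the percentage of positive nuclei there and subtract the relevant sham percentage. The resting excess minus the travelling excess estimates what the trip costs you.

This effect has little evidence behind it and may differ in fish cells, so that check is worth doing. For now, describe the trout profile as probably understating the undisturbed response.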